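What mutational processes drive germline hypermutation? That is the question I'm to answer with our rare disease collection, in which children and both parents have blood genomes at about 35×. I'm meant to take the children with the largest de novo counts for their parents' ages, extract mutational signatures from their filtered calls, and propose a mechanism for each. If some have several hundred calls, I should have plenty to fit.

Exclude outlier trios whose calls cluster where a parent has lost heterozygosity before fitting any signatures. That has to be my rule, because when most of a parent's blood cells lose the transmitted allele across a region, inherited variants pass the filters as new. I would be assigning a mechanism to ordinary inherited variation.

I'll plot calls by position and look within clusters for a drop in one parent's heterozygous-to-homozygous ratio. After removing those trios and poor-quality ones, I'll refit the parental-age model and extract signatures only from the outliers it identifies.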